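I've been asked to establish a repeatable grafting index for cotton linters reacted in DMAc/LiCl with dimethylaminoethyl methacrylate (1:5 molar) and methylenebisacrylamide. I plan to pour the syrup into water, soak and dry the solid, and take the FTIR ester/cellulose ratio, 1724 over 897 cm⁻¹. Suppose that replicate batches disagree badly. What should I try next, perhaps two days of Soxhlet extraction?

Before chasing precision, I notice that I'm giving a pooled signal the name of just one possible source. Any other source gets added to my answer, and a blank that lacks it won't warn me. Prussian Blue nanoparticles catch people this way: their fading in buffer is scored as decomposition against a water reference, although some is an instant, reversible response to pH.

What else contains ester here? The bisacrylamide crosslinks the growing polymer, and even a pourable batch can be full of microgel. Water closes the cellulose around it, and Soxhlet extraction can't dissolve a network. My index could be tenfold too high or worse, so I might be trying to reproduce a number that is mostly gel.

Fortunately, these particles are about 30 µm across, so my next attempt will remove them before any water goes in. I'll dilute 10 mL to 50 mL with DMAc/LiCl, spin at 1,450 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. Then I'll precipitate, wash and dry the filtrate's cellulose and judge repeatability on that, with an unseparated portion of each batch alongside to show the bias.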